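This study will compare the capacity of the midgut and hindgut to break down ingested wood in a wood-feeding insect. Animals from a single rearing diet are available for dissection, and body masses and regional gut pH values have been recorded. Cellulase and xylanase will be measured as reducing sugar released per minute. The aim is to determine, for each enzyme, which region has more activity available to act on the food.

The primary outcome will be luminal activity per gram of insect. Whole segments will not decide the ranking, because midgut tissue may hold most of that region's activity while probably having no contact with wood inside the peritrophic membrane.

Before disruption, the midgut, anterior hindgut, and posterior hindgut will each be opened in cold buffer, along with any peritrophic membrane. Contents will be rinsed out without scraping, retaining all particles, and walls will be processed separately. Each fraction's supernatant and detergent pellet extract will be assayed at regional pH with matching blanks.

Each rate will be multiplied by the ratio of extract volume to assayed volume and divided by pooled body mass. We will add the two extracts, sum the hindgut compartments, and compare luminal totals within replicates. Walls and individual compartments will also be reported, since a hindgut lead may depend on summing.

Intact segments from additional animals will show whether lumen plus wall roughly recovers the total. Because support for a ranking reversal is narrow, we will report each region's luminal share. Conclusions will concern enzyme capacity, as actual digestion and lignin breakdown are not measured.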